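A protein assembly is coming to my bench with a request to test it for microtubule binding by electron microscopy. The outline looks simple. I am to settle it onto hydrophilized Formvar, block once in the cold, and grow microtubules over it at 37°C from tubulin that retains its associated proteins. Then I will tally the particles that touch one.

My first addition will be matching grids of latex beads, close to the assembly in size and blocked the same way. Microtubules stick to this film by themselves after brief cold blocking, so even beads collect contacts. Before adding tubulin, I will give both sets a second block in 10% goat serum plus protease inhibitors, for 15 minutes at 37°C. The temperature is a working default with no established edge over ice, and some sticking will survive. I will answer yes only if a clearly larger fraction of assemblies than beads touches microtubules.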